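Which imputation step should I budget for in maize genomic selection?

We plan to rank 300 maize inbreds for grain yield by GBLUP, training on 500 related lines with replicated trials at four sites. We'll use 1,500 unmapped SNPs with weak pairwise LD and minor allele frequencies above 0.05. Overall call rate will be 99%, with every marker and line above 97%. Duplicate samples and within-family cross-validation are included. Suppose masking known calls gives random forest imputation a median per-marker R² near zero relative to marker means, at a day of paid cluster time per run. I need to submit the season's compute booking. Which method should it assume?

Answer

Start with how much the imputed values can influence your ranking. GBLUP uses the markers to estimate relationships, and your average line will be missing about 15 of 1,500 calls, with the worst missing fewer than 45. Filling those with marker means makes them contribute zero after centring. That slightly shrinks a line's estimated relationships, enough perhaps to swap near ties, but by very little compared with the uncertainty in yield from four sites.

The strongest case for something more elaborate is that related maize inbreds share long haplotypes, which can be informative even when pairwise LD across the panel is weak. However, the usual haplotype methods need marker order, and yours are unmapped. Random forest needs no map and can exploit both family structure and combinations of markers, so it was a sensible candidate. Your masking result says it recovers almost nothing extra for the typical marker.

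A median near zero could conceal a minority of markers that impute well. Even so, the gain would apply to a fraction of the missing 1%, and those markers are predictable precisely because other markers already carry their information into the relationship matrix. Rare alleles can make per-marker scores unstable and individual errors more influential, but your frequency threshold limits both effects.

Masking can also mislead when real failures are not random. In maize, presence and absence variation can make a missing call biologically meaningful. With every marker above 97%, though, any such hidden class is uncommon, and a forest trained on called genotypes would not recover a deletion allele anyway. Your duplicates and within-family validation already address the more consequential questions of genotyping reliability and whether you can separate siblings.

Base the booking on marker-mean imputation, which takes seconds, and allocate no cluster days to random forest. GBLUP on 800 lines, including the cross-validation, should run comfortably on an ordinary computer. I would be very surprised if the costlier method improved your selections.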